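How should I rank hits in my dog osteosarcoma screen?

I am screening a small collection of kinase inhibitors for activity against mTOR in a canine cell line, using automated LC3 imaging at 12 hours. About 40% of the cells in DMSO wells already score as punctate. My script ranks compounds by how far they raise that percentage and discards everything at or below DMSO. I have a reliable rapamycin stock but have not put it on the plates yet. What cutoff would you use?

Put the rapamycin on before choosing any cutoff, because your script may be discarding the compounds you want. A puncta count reflects the balance between making autophagosomes and degrading them. When the baseline is as busy as yours, inhibiting mTOR can favour degradation enough to push the count below DMSO.

Support for this effect is narrow, resting on one kidney cancer line at a high dose, so find out what your dog cells do. Repeat rapamycin against DMSO on three separate occasions, with your screening medium, density and timing. Base the sign and width of your hit window on those ratios, and meanwhile retain compounds that move the count either way.

Retest anything that lowers it alongside DMSO, with and without chloroquine. Chloroquine alone must cause accumulation, and it should prevent a decrease due to faster degradation. Check survival too, as the combination can be lethal.

Because the percentage saturates, assess formation by blotting LC3-II for compound plus chloroquine against chloroquine alone. Finally, rank hits by phospho-S6 loss across a dilution series without chloroquine.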